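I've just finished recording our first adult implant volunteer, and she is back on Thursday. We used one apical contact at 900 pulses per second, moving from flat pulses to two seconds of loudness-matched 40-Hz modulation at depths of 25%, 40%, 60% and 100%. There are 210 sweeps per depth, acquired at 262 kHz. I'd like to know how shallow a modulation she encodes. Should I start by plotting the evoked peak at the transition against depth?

Start with the two seconds after the transition and look for a 40-Hz steady-state response. The transition peak will probably be missing below 100% even if she encodes those depths, so its growth curve would overestimate her threshold or give none.

Use Thursday to establish that the signal comes from her brain, since the implant also produces 40 Hz. Run 34, 37, 40 and 43 Hz at full depth for five minutes each. In all recordings, take the opposite mastoid relative to Cz and interpolate linearly from −100 to +900 µs around pulse onsets before filtering. Plot unwrapped phase lag in degrees against frequency. Slope/360 should give 0.03–0.05 seconds. If it is near zero, report her as unmeasurable.

If she passes, remove the 5% of sweeps with the biggest peak-to-peak swings and test each depth's complex 40-Hz Fourier coefficients against zero with Hotelling's T². Give the shallowest depth reaching p < 0.05, together with the noise, split-half agreement and any deeper failures. Her encoding threshold may be lower still, and you would need a listening test to learn what she perceives.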